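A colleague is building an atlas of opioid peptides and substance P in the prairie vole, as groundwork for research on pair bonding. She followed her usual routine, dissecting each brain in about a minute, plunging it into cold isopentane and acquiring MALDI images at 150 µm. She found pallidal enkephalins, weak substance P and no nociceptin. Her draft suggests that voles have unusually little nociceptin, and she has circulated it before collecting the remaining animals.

Heat-stabilize the remaining brains at 95 °C before freezing them, and withhold the species claim for now. Even prompt freezing merely suspends peptidases, which probably get back to work when sections are mounted. That alone could erase nociceptin and weaken many other peptides by a factor of about two to six.

She should have a conductive stabilizer hot before each decapitation, load the brain whole and unfrozen, and begin within a minute, timing every vole alike. The holder needs evacuating for thermal contact. The fresh-tissue program that preserves structure should run to its end so that the core is treated. The brain can then be frozen and held at −80 °C.

Some drying, flattening and small holes will appear, but they should not spoil a 150 µm atlas. Much finer work would require a morphology test.

Support for the expected gain is limited and comes from rats, so she should check it in a few voles prepared each way. In each region, substance P(1–9) divided by intact substance P should drop with heating, with the parent rising as the fragment falls. Her existing images remain useful for abundant peptides if she reports those ratios, but blank areas do not establish absence.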